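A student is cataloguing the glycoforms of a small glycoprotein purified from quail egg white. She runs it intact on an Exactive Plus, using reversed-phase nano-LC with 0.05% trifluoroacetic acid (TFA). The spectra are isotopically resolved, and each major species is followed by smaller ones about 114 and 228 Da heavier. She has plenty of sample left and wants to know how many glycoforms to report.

**Question 1. What are the heavier species likely to be, and how should she measure them?**

They are probably TFA adducts, which would inflate her count while weakening real peaks. She should select strong, medium and weak reference glycoforms and sum each one's top three isotope peaks over its top three charge states. She repeats this at m/z offsets of n × 113.993/z, with n from 1 to 3 and z the charge. Triplicate runs give her the unadducted intensity and the adducted-to-unadducted ratio.

**Question 2. Which changes will remove them?**

The decisive change is enabling All Ion Fragmentation (AIF) at the minimum 10 eV. Adduct levels near a third can fall to a few percent, even where in-source collision-induced dissociation at its maximum 100 V does nothing. The numbers are not comparable, because AIF activates ions in the nitrogen-filled collision cell, where energy transfer may be more effective.

AIF may be enough if her separation needs TFA. Otherwise, she should also replace all the TFA with 0.05% difluoroacetic acid (DFA), expecting hardly any adducts but earlier elution and some lost resolution. Half-strength TFA and mixtures of the acids still form adducts, while 0.1% DFA can sacrifice weak glycoforms. With DFA, she must use offsets of n × 96.002/z and reselect charge states, which rise by about one.

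**Question 3. How does she reach a defensible count?**

She counts clean, non-overlapping isotope patterns exceeding a fixed threshold, such as 10,000, in every replicate, and adopts the condition giving the most. She compares runs with and without AIF for increased sialic acid loss (291.095 Da), since stable charge distributions cannot exclude fragmentation. Support for these settings is limited, and in-source activation succeeds on some systems, so it deserves its own on/off test. Any glycan compositions she assigns remain provisional.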